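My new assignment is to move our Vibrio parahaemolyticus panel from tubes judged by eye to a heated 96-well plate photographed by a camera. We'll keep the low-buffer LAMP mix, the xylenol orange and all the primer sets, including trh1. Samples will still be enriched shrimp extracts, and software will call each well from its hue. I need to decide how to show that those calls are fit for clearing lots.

The obvious move is to set a hue cutoff using blanks and purified DNA, then try one heavily spiked shrimp sample. All of that could look perfect while lightly contaminated lots slip through. With autoclaved shrimp, a trh1 set can amplify yet leave this dye without a clear change, even as other targets behave. My camera watches the same dye, so the risk comes along. The gap can be about a thousandfold in starting bacteria, but I mustn't assume that figure for our plates.

I'll fix the cutoff first and then challenge each target with replicate shrimp spikes, rising tenfold from 1 to 10,000 CFU per 2.5 g. Unspiked portions of the same target-free shrimp will be controls. Everything gets our routine enrichment and extraction, and I'll split each extract between the plate and qPCR. That gives me two limits per target to compare.

The software may issue final negatives only for targets that agree with qPCR on those spikes and on naturally contaminated shrimp. For the rest, I'll have it hold the lot until qPCR confirms the negative.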